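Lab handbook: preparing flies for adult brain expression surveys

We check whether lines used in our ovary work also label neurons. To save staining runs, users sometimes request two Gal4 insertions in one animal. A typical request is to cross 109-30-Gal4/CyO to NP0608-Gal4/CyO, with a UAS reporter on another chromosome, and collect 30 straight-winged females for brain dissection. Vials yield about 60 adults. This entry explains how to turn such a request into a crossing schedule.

The example request needs redesigning. Both insertions are in *sickie* (*sick*), and 109-30-Gal4 fails to complement the lethal allele sick^NP0608. The routine estimate of one third straight wings suggests three vials, but the real expectation is about zero such flies, whichever tissue you want.

1. Find each insertion's host gene first, because line names can conceal that two stocks are mutant for the same gene. Record 109-30-Gal4 as a *sick* mutant chromosome. For an unmapped line, use splinkerette PCR: cut genomic DNA with BstYI, ligate adaptors, perform two nested PCR rounds and sequence the flanking DNA.

2. Verify a new assignment by crossing to a lethal allele of the gene and comparing expression with an independent Gal4 insertion there. Position alone does not prove disruption, and many drivers leave their host functional.

3. Try untested pairings on a small scale. With both parents over CyO, a fully viable straight-winged class is missed among n adults with probability (2/3)^n. If you find none, record 3/n as the approximate 95% upper limit on its frequency. For the example pair, rare survivors remain possible and the lethal stage is not established. Other *sick* alleles need separate tests.

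4. Expand only crosses whose desired class survives, because extra vials cannot rescue a lethal genotype. With viability v relative to curly siblings, the adult fraction is f = v/(2 + v). Allow 2N/(Af) vials on average for N females at A adults per vial.

5. Split lethal pairings. For this survey, cross each driver to the reporter separately and image the brains with matching settings. If the aim is loss of function, use RNAi limited by temperature-sensitive Gal80 or marked clones.

6. Include the same driver in the controls for any phenotype comparison, so that an effect of the insertion is not credited to the treatment.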